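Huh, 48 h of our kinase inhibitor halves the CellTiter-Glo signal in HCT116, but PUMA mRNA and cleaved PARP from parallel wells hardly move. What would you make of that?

My best bet is that the cells are dividing more slowly. HCT116 double roughly every 20 hours, so losing one doubling over 48 hours halves the signal without any death. The next possibility is less ATP per cell, since kinase inhibitors can shrink cells or alter metabolism, particularly through PI3K/mTOR. Missed death comes third. Apoptotic cells detach, so washing before lysis can discard your cleaved PARP, and neither marker excludes non-apoptotic death.

To separate these, repeat with CellTiter-Glo at dosing, 24, 48 and 72 hours, keeping controls subconfluent. Count parallel wells with a dead-cell dye, including the floaters. Fewer cells with little death means growth inhibition, which a one-hour EdU pulse with DNA staining at 24 hours will characterise. Similar counts with half the signal means you should use counts as your readout. In that case, also add inhibitor to an ATP standard to check for luciferase inhibition.

If dead cells accumulate or counts fall below the starting number, repeat the blot with floaters included and see whether 20 µM Q-VD-OPh rescues survival. Overnight 1 µM staurosporine makes a useful PARP control.

If it is arrest, wash out the drug and replate about 500 live cells per well in six-well plates. Colonies at 10 to 14 days will tell you whether the effect lasts.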